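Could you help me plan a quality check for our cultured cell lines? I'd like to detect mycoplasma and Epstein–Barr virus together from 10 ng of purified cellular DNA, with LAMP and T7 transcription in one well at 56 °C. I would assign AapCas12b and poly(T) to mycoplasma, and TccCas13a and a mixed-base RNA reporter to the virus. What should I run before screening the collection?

The standard approach treats each colour as belonging to one enzyme, but activated AapCas12b cuts mixed-base RNA along with poly(T). A line carrying only mycoplasma could therefore be labelled virus-positive. Labs get differing results with your pair.

Begin with three wells of complete mixture, containing mycoplasma target at 1 ng/µL, viral target at 1 ng/µL, or water. Follow both colours for an hour with synthetic templates, and allow two hours when you move to cellular DNA.

If the mycoplasma well shows the viral colour, set it up again minus Cas13a. When that removes the signal, investigate contamination or Cas13a cross-activation. When it doesn't, attribute the signal to Cas12b and replace the viral detector with HheCas13a and poly(U), which escapes AapCas12b. HheCas13a might give too little one-pot signal, so compare primer sets and guides, confirm viral detection, and run the three wells again. Also validate a trace of viral target against a heavy mycoplasma load.

Run the three wells first, and order HheCas13a only if Cas12b is lighting your viral channel.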